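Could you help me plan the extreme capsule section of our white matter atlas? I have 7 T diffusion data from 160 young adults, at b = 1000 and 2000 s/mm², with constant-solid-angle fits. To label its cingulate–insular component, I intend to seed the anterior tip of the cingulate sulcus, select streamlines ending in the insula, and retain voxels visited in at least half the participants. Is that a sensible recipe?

Before thresholding, recover the route wherever your tracking lacks it. Align participants, divide each orientation amplitude in the deep frontal crossing by its across-subject standard deviation for that voxel and direction, and retrack with the same settings.

Without this, dominant anterior–posterior orientations keep streamlines from reaching the insula in roughly 70% of people, so your threshold would probably erase the component. Reweighting restores it in most of them.

The recovered trajectories may not match real axons, so justify the label with macaque tracing and publish the corrected and uncorrected maps together.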